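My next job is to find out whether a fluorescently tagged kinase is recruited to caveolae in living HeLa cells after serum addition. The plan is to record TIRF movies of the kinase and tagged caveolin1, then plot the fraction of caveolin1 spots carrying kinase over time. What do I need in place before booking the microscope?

A partial score won't establish recruitment. In STED of fixed, unroofed fibroblasts, both caveolar EHBP1 and an overexpressed dynamin2 mutant that mainly marks clathrin sites overlap roughly a fifth of caveolae. Live TIRF needs its own comparison, so I'll add tagged clathrin as a third color. At each time point, I'll compare caveolae well separated from clathrin with equally distant, same-sized, caveola-free patches. A clear excess earns endogenous staining and correlative electron microscopy, although fixed samples can miss brief visits. I'll book three channels and hold the word "caveolar" until those support it.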